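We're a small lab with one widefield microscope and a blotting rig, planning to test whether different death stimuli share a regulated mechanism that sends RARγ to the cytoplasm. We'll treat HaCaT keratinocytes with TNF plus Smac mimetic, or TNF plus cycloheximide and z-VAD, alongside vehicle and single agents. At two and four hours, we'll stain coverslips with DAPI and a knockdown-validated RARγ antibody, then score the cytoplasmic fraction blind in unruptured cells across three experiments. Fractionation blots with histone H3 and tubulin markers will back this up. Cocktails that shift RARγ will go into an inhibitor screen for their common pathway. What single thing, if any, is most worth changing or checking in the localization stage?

The screen makes sense only if a cytoplasmic shift reflects regulated relocation under both cocktails. Antibody specificity is covered by knockdown, scoring bias by blinding, and the effects of cycloheximide or Smac mimetic alone by the single agents. Rounding and shrinkage can distort widefield ratios by mixing nuclear and cytoplasmic light, but fractionation does not share that optical error.

The cocktails also change the compartment against which the shift is measured. TNF plus Smac mimetic normally drives apoptosis, during which caspases cleave nuclear pore components and make the nucleus leaky while the plasma membrane remains intact. TNF with cycloheximide and z-VAD favors necroptosis in competent cells, and nuclear integrity cannot be assumed there either. Selecting unruptured cells therefore does not exclude passive escape of RARγ, and the largely healthy control cells cannot reveal it. The two cocktails could give the same picture through leakage in one and regulated export in the other, or leakage in both.

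The blots would not resolve this. Histone H3 remains bound to chromatin in a leaky nucleus, while tubulin reports only cytoplasmic contamination of the nuclear fraction. Both markers could look clean as soluble nuclear proteins escape, so imaging and fractionation would agree for the wrong reason. Adding z-VAD to the Smac mimetic cocktail is not a clean test either, since it can switch the cells to necroptosis.

The main risk is thus screening for a common pathway when the shift merely reflects a failing nuclear barrier. The most valuable change is to co-stain the same coverslips for an unrelated, soluble nuclear protein of broadly similar size that is not itself cleaved or exported early in cell death. A cocktail should advance only if RARγ moves out in cells that still retain that marker in the nucleus.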